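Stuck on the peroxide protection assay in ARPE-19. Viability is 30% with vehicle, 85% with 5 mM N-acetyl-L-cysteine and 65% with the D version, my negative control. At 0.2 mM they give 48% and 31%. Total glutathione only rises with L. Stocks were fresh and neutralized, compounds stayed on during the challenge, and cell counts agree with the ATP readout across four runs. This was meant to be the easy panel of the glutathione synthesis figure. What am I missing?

The D version is probably scavenging peroxide directly. It has the same reactive thiol as L, and at 5 mM it likely far exceeds your peroxide, so it controls for glutathione precursor supply while remaining an antioxidant. Your 0.2 mM result and glutathione measurements fit an additional L-specific effect.

1. Repeat with a washout. Pretreat with each isomer at 0.2, 1 and 5 mM for your usual interval, wash twice, and challenge in fresh medium without compound or pyruvate. I'd expect D to fall toward vehicle while L retains protection. Confirm that glutathione is still elevated after washing.
2. For the quickest check, incubate peroxide with each isomer in cell-free medium and measure what remains at 0, 15, 30 and 60 minutes. Similar loss supports scavenging. Thiols interfere with Amplex Red and FOX assays, so dilute well and include spike recovery controls.
3. Test synthesis by adding about 100 µM buthionine sulfoximine during an overnight pretreatment. L should lose its advantage over D. Include inhibitor-only wells and retitrate peroxide, because depletion sensitizes cells.

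If D still protects after washout, it may be acting as an intracellular thiol, and the inhibitor comparison becomes your main evidence. For the figure, lead with 0.2 mM with and without inhibitor, and show 5 mM as including protection shared by both isomers.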